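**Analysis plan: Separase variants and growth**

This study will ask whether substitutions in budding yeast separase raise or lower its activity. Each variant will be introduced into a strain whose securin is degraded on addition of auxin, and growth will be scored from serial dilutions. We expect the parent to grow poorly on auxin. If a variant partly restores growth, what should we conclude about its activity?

**Rationale.** The conclusion will depend on how our strain responds to extra wild-type ESP1. Because securin helps separase enter the nucleus, it is tempting to treat depleted cells as nulls that lack separase function, and to call a rescuing variant more active. In W303 at 25°C, however, depleted cells grow poorly because separase activity is excessive. Extra ESP1 or ESP1-3D aggravates the defect, and esp1-3A partly relieves it unless CDC55 is deleted. Both alleles harm pds1Δ cells. Other strains, alleles, temperatures and depletion depths may behave differently, so we will calibrate our own assay.

**Procedure.**

1. We will transform the PDS1-AID OsTIR1 parent with centromeric wild-type ESP1 or empty vector, and grow the cultures under plasmid selection.
2. We will spot ten-fold dilutions with and without 500 µM indole-3-acetic acid and incubate them at 25°C.
3. We will include a known mild esp1 hypomorph if one is available, since extra ESP1 tests only an increase in activity.
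4. We will compare every variant with wild-type ESP1 in the same degron background, on the same plates.

**Decision rules.** The calibration plates will be read before any variant is classified. Calls will be reported as inferences from growth, which changes in localization or binding could also explain.

- If extra ESP1 has no effect, the assay is uncalibrated, and we will report growth without assigning a direction.
- If extra ESP1 improves growth, that points to a shortage of separase, and we will not interpret rescue as reduced activity.
- If extra ESP1 reduces growth only on auxin, we will classify variants that deepen the defect as probably more active, and a variant that partly restores growth as probably less active.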